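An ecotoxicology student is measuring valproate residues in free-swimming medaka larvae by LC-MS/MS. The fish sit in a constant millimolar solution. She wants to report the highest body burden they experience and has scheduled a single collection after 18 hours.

**Must her collection capture the maximum?**

No. Uptake and elimination can change in living larvae, so residues may fall while the water stays unchanged.

**What should she prepare for?**

In week-old zebrafish, a working expectation is a few percent of the bath at one hour and about a third of that overnight. Findings vary between laboratories, and medaka may differ.

**How can she check?**

She should collect at 5 and 30 minutes and 1, 3, 8 and 18 hours, calibrate down to 0.1% of the bath, and report the highest observed level with its time.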